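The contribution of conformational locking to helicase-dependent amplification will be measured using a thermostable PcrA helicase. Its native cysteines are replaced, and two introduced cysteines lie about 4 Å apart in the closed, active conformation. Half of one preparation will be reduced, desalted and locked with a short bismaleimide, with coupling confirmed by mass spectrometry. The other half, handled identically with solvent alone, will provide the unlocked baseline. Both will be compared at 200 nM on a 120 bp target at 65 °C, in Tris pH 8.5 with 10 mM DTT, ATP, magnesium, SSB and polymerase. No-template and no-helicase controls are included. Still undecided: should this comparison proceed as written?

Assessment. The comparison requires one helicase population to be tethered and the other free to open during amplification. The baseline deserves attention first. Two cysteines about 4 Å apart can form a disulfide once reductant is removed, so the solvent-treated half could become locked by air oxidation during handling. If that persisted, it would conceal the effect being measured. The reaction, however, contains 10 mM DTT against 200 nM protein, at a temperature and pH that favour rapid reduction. Yet does this particular bond open and stay open? Coupling shows that the thiols are reachable in reduced protein, which is free to move. It does not show that a disulfide is reachable in the closed form, and each closure brings the pair together again.

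Deduction stops at that doubt. Experimental results suggest that helicases with such a pair can amplify as though locked in 10 mM DTT without any crosslinker, and tend to be inhibited only beyond about 50 mM. The observations are few, so this enzyme's threshold has to be measured. As designed, the experiment risks comparing two locked samples and finding little benefit from locking.

The plan should change to establish the baseline first. Run both halves through a series of fresh DTT concentrations up to 150 mM. Because DTT does not reduce the thioether bridge, a decline confined to the solvent-treated half would indicate release of a disulfide lock. Make the final comparison where the ratio of untreated to crosslinked activity has bottomed out, keeping that DTT concentration in both samples throughout.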